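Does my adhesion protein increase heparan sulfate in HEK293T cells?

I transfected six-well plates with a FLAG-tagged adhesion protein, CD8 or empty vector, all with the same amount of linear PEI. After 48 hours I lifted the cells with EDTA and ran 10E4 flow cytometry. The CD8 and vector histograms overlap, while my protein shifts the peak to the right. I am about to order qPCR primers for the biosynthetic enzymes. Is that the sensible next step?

First find out whether your protein's peak moved right or the control peaks moved left. PEI binds heparan sulfate (HS) proteoglycans and promotes their internalization. Using the same amount everywhere cancels this only if every construct responds equally. If your protein slows the loss and CD8 does not, you get these histograms with no change in resting HS.

1. Transfect all three plasmids with Lipofectamine. This is now your main experiment.
2. Alongside it, repeat the PEI transfections and leave some wells untreated. Collect everything together, again avoiding trypsin.
3. Stain with 10E4 and begin by comparing each vector sample with untreated cells. This shows how much signal PEI removes at your dose after 48 hours. The Lipofectamine vector sample must match untreated cells. Cationic lipids can engage proteoglycans too, so if it differs, try electroporation or a stable inducible line.
4. Check that both reagents put similar amounts of your protein on the surface. Use a probe that does not bind HS, such as anti-FLAG if your tag is extracellular.
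5. Subtract background from each median and calculate R = your protein / vector for each reagent. Compute log(R with PEI) − log(R with lipid) for each independent repeat, then report the mean and confidence interval. An interval above zero indicates a larger effect with PEI.

Order the primers if staining rises with both reagents and exceeds that of untreated cells. If it rises only with PEI, back toward the untreated peak, the likely explanation is protection from PEI-induced loss. That could be interesting trafficking biology, but call it PEI-dependent. A claim about endocytosis needs a direct internalization assay, since shedding and epitope masking also reduce staining.

PEI-induced uptake has independent support, but the evidence for protection is largely qualitative and concerns one protein in one cell line. Yours could go either way.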